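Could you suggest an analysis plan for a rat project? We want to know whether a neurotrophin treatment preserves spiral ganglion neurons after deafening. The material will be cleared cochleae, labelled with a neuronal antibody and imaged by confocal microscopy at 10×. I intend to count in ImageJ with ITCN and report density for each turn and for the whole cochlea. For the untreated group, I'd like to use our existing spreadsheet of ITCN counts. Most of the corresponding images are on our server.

Start by finding out which ITCN produced that spreadsheet, because two downloads carry the name. On confocal images of cleared guinea pig cochleae, the one from the ImageJ website, which shows no threshold setting, gives on average about 1.6 times a person's neuron count. The one from UC Santa Barbara's Center for Bio-Image Informatics, set to 0.1, averages close to manual counts. Inflated numbers in your untreated group could hide a real benefit of treatment.

1. Establish the version and threshold behind every existing count. Anything already counted with the Santa Barbara version at 0.1 needs no conversion.

2. For new work, install that version, confirm that it has a threshold field, and enter 0.1.

3. Set size and spacing. For guinea pig images at 10×, cells larger than 17 µm in diameter and at least 8.5 pixels apart is a workable choice. Check these against your own cells and image scale.

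4. Test the counts. The behaviour described above is known in fixed, autofluorescent guinea pig tissue, and neither the size of the excess nor the accuracy of 0.1 is established for antibody-labelled rat neurons. Have someone count the same areas by hand, blind, in a subset spanning animals and turns. Include areas behind the old spreadsheet.

5. Divide each automated count by its manual partner. Ratios consistently well above 1 mean inflation.

6. Recount all available images that went through the version without the setting.

7. If those old counts prove inflated and some images are missing, try multiplying the affected whole-cochlea mean by about 0.63. This is a rough estimate of the result at 0.1 and may not transfer to your data. Never use it to compare turns, where the factor ranges from about 0.5 to 0.7.

Build the treatment comparison on images counted with the same checked version and threshold, and state both in your methods.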